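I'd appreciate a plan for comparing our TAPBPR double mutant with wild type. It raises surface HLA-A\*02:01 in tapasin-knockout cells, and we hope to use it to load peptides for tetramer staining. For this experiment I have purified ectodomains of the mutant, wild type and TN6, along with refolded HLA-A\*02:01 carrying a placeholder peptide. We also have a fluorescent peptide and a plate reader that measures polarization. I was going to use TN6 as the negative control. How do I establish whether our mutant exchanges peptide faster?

Your control is appropriate, so keep it. TN6 causes trouble in cellular rescue assays when it carries the native transmembrane domain and tail. There it still restores surface HLA-A\*02:01, probably by helping nascent molecules, and a surface-reaching anchor is needed to make rescue sensitive to the mutation. Your wells will contain purified ectodomains and MHC-I that has already folded, which is the setting in which TN6 loses binding. The standard kinetic comparison will answer your question.

1. Mix the HLA complex with fluorescent peptide and no TAPBPR. Polarization should rise only slowly. You want a moderately stable placeholder, because rapid spontaneous exchange would hide catalysis.
2. Prepare matching concentration series of wild type, the double mutant and TN6. Hold HLA, fluorescent peptide, buffer and temperature constant. Include wells without TAPBPR, and wells containing only fluorescent peptide to define the unbound signal.
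3. Start the reactions consistently and read immediately. Follow the catalyzed reactions to a plateau. If the mutant is nearly finished by the first reading, lower its concentration range.
4. Fit each trace to P(t) = P0 + A × (1 − exp(−k × t)), where P0 is the starting polarization, A is the amplitude and k is the apparent rate.
5. Check that TN6 stays close to the wells without TAPBPR. If it does not, examine the preparation for contamination or aggregation.
6. Plot k against TAPBPR concentration and fit the linear range. Divide the mutant's slope by the wild-type slope to obtain the fold improvement. This comparison matters most, since fast and slow catalysts can reach the same endpoint.
7. Repeat with independent preparations and report the ratio with its uncertainty.

A ratio reliably above one means that your mutant exchanges peptide faster on this complex. Measure it afresh for any other allotype you want to load.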